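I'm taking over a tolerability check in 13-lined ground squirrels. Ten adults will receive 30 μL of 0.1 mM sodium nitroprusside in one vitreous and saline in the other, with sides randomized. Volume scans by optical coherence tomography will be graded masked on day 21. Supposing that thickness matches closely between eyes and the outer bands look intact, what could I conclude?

My reference shares an animal with the treatment, and a match between paired organs can mean that both were hurt equally. For that to happen, the exposure has to be capable of injuring the far side. Nitroprusside can do so in these squirrels at 1.2–1.5 mM, by an unknown route, making the treated eye look less damaged than it is.

Our dose is 0.1 mM, though. That's well inside the range, 0.25 mM and below, where neither eye shows damage. The intact bands would agree, since reading them doesn't depend on the other eye.

I can therefore take the match at face value: no detectable outer retinal thinning beyond any from the injection itself, at this dose and time. I'll keep the paired design and report the mean within-animal difference, its confidence interval and the band grades.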